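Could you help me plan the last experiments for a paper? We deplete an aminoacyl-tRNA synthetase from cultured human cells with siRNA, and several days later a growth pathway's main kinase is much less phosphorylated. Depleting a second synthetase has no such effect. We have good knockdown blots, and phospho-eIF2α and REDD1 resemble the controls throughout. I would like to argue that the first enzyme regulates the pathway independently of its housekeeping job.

Cells depleted of a synthetase for days can lose something like two-thirds of their protein synthesis and still give normal blots for both markers. Phospho-eIF2α reflects only one mechanism of repression, while REDD1 abundance balances production against degradation, either of which may adapt. The evidence is limited and the reason unsettled, so your own deficit has to be measured. Steps 1 and 4 matter most.

1. Label cells at the time the phenotype appears. Supply [³⁵S]methionine/cysteine for two hours in medium with full nutrients and serum, then count acid-precipitable radioactivity. Include non-targeting siRNA and background wells given 100 µM cycloheximide 30 minutes before the label.

2. Correct the counts for cell number or protein. Relative synthesis is (knockdown − background)/(non-targeting − background).

3. Do the same for your second synthetase at comparable depletion. Equal knockdown does not imply equal inhibition, and if this one spares translation, it offers no support for specificity. If your pathway itself controls translation, also deplete its core component to estimate how much of the decline could lie downstream.

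4. If synthesis has fallen, find cycloheximide doses that bracket the measured deficit. Maintain them for as long as the knockdown lasts, replacing drug and medium every day, because a short exposure cannot model days of depletion. Repeat with an inhibitor that acts differently, such as lactimidomycin.

5. Blot for phosphorylated and total kinase, and show both with their ratio. Prolonged inhibition can lower the total, making a phospho band misleading on its own.

If the inhibitors recreate your phenotype, reduced translation is a viable explanation. If they do not, general inhibition is unlikely to be responsible, but you must still distinguish a non-translational function from selective loss of a regulator.

Should you submit before labeling, state that the two markers were unchanged and synthesis was not measured. Do not describe a severe defect as unlikely.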